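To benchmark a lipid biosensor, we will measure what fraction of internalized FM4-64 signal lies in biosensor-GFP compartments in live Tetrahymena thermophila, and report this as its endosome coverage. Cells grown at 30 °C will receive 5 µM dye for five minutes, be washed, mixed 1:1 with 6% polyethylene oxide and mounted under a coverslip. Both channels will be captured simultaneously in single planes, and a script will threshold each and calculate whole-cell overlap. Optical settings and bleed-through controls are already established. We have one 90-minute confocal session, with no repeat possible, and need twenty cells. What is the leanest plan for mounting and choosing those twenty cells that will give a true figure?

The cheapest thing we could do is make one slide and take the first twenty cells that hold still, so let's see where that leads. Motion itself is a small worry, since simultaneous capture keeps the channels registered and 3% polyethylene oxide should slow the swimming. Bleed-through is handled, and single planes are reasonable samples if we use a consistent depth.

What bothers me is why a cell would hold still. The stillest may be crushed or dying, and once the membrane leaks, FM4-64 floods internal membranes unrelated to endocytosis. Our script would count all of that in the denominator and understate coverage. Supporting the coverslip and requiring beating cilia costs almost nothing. The figure will be reported as endosome coverage, though, so even in a lively cell we need the red signal to be endosomal. What else could hold it? Tetrahymena is an avid feeder, and a few bright phagosomes could outweigh many small vesicles. Only the dye channel would show us that.

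There is a further catch that we know of only from limited experimental evidence, since nothing in the protocol predicts it. Some immobilized cells acquire large, apparently multivesicular phagosomes that collect FM4-64. They tend to become commoner the longer a slide sits, especially in polyethylene oxide. Their cause is unsettled and their effect on overlap unquantified, but focusing through each candidate in red takes seconds. Fresh mounts should make them rarer, and labeling each afresh also keeps the chase time comparable.

Let's make about four freshly labeled, spacer-supported mounts and use each for roughly ten minutes. Since those bodies could skew the figure, we inspect each cell with beating cilia in the FM4-64 channel, keeping GFP hidden, and capture only those with few or none until we have twenty.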